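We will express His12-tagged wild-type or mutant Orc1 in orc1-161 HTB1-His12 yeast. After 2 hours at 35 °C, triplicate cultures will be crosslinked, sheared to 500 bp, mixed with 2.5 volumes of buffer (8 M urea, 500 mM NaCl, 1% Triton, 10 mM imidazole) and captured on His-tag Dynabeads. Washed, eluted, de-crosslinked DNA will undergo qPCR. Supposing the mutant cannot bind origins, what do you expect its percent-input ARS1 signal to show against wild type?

Expect the mutant's percent-input ARS1 signal to be about the same as wild type's, even if it cannot bind origins at all.

The reason is the HTB1-His12 allele. It puts the same tag on histone H2B as on Orc1, and the beads cannot distinguish them. H2B is present in nucleosomes throughout the genome and outnumbers Orc1 by roughly a hundredfold or more. Although the core of ARS1 is nucleosome-free, it is flanked by positioned nucleosomes, so a 500 bp fragment spanning it will usually carry one or two. Those fragments will be captured through tagged H2B whether or not Orc1 is there.

The stringent buffer will not help. Urea, salt and Triton remove noncovalent associations, but the histones are crosslinked to DNA, and His-tag binding works well under denaturing conditions. Nor will 10 mM imidazole displace a His12 tag. Any contribution from Orc1 will be small against this histone signal, and triplicates will only reproduce the problem. Non-origin loci should be recovered strongly too, so a similar ARS1 signal must not be read as evidence that the mutant binds normally.

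Move the constructs into an orc1-161 strain with untagged HTB1, or give Orc1 a distinct epitope, such as FLAG, and immunoprecipitate it in a compatible buffer. Include an untagged Orc1 control and a non-origin amplicon. Wild type should then show ARS1 enrichment, while a non-binding mutant should fall to near background.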